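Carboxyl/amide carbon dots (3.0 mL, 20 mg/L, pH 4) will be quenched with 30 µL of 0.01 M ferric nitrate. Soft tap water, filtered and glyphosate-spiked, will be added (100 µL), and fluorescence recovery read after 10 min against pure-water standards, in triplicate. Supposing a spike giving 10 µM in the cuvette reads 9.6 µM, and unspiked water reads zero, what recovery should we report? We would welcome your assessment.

Report a recovery of 96%, calculated as (9.6 − 0)/10 × 100, together with the standard deviation of the triplicates. Both concentrations refer to the cuvette, so no dilution correction is needed.

Using pure-water standards raises the question of whether metals in the tap water could compete with iron for the dots and shift the quenched baseline. They would need to rival iron in amount and affinity, and here they do not. The sample is diluted about 31-fold, so soft water contributes at most roughly 20 µM calcium and magnesium, against about 96 µM ferric iron. Both bind carboxyl groups far more weakly than iron does at pH 4. Copper and zinc at ordinary tap-water levels would be diluted to roughly micromolar concentrations or well below. The zero reading for unspiked water is also consistent with an unchanged baseline.

The pure-water calibration is therefore suitable for this sample, and 96% represents good recovery at 10 µM in the cuvette, equivalent to about 313 µM in the spiked water.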